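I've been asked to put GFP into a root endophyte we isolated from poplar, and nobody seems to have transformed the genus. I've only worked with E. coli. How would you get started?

I'd borrow a protocol from the nearest transformed relative, using ITS sequence for a fungus or 16S for a bacterium. First, test antibiotic sensitivity on your intended plating medium so you can choose a marker.

If it's a fungus, start with Agrobacterium, which avoids protoplasts and handles much like E. coli.

- Test hygromycin at 25 to 200 µg/mL, with G418 or nourseothricin as alternatives.
- Get AGL-1 carrying a binary vector with GFP and resistance under fungal promoters. Aspergillus gpdA and trpC suit many ascomycetes, while basidiomycetes usually need their own.
- Induce for six hours with 200 µM acetosyringone, then mix equally with spores at 10⁶/mL or fragmented young mycelium.
- Co-cultivate on cellophane over induction agar for two to three days at 22°C, then transfer to selection with 300 µg/mL cefotaxime to kill Agrobacterium.

If that fails, try PEG transformation of protoplasts. Compare sorbitol, sucrose and mannitol in the transformation buffer and PEG solution, choosing by transformant count, since the usual sorbitol suits many fungi but can nearly fail in some.

If it's a Gram-negative bacterium, conjugate in a pBBR1 GFP plasmid overnight from a DAP-dependent E. coli donor, then select without DAP. Mini-Tn7 is better for long plant experiments because it stays put without antibiotics. For Gram-positives, try electroporating a suitable shuttle vector.

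Include a no-vector control, purify three independent lines, and compare their growth and colonisation with wild type. Image uninoculated roots early, because poplar autofluorescence may make a red protein the better choice.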